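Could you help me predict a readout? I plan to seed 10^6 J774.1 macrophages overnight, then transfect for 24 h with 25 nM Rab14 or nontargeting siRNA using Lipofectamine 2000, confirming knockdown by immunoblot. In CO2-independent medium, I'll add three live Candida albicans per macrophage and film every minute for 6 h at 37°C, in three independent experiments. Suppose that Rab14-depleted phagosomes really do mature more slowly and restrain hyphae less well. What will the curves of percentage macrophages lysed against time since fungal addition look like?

Both curves should stay near zero and overlap at first, then rise, with the Rab14 knockdown curve climbing somewhat earlier and more steeply and finishing higher at 6 h. As a rough guide, expect little lysis for the first 2 h and a gap that opens at around 3 to 4 h. Neither curve need reach a plateau before filming ends.

The lag reflects the steps that precede lysis. Macrophages must engulf the yeast, which must germinate and extend hyphae far enough to damage the phagosome and rupture the cell. Control macrophages will also die, since J774.1 cells restrain live Candida only partly at three fungi per cell. If depleted phagosomes restrain hyphae less well, more cells will reach the point of rupture by any given later time. The size of the gap will depend on the depth of knockdown and the fungal strain.

Could transfection change uptake enough to mimic this, given that your clock starts at fungal addition? Both groups receive the same lipid and siRNA dose, so general transfection effects are shared. A Rab14-specific effect would have to shift engulfment substantially or change the number of fungi per cell. Most uptake should occur in roughly the first hour, whereas lysis takes several hours, so a difference of minutes would only nudge the curve sideways. Your movies also record engulfment times and fungal loads directly. I would not expect uptake to change the prediction.

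Plot cumulative lysis as a percentage of the macrophages present at the start, treating the three experiments as your replicates. You should see a shared early baseline followed by a widening excess of lysis in the Rab14-depleted cells.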